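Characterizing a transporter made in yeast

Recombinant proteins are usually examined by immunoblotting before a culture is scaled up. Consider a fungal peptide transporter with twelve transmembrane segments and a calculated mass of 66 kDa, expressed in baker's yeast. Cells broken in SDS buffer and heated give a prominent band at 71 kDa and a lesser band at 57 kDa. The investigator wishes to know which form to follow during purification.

Such patterns can arise during sample preparation. As hydrophobic helices denature, they may stick together irreversibly, even at 65°C. Most of the protein can end up in one sharp band only about a quarter above the monomer, easily mistaken for a glycoform. Meanwhile, atypical SDS binding can place the glycosylated monomer below its calculated mass.

The essential control is a second, unheated preparation. Break the cells in the cold with protease inhibitors, remove debris, and sediment membranes at 100,000 g for 30 minutes at 4°C. Extract overnight at 4°C in buffered saline containing 1% dodecyl maltoside and inhibitors. Recentrifuge, and leave the supernatant in reducing SDS buffer overnight at room temperature. Run it next to the heated lysate.

A band enriched by harsh treatment as a lower band fades is probably an aggregate, particularly if it also accumulates in mild extract during 0 to 2.5 hours at 37°C. An unchanged band may be authentically modified. Evidence for the spacing is limited, so each protein needs its own comparison. Glycosidase tests belong afterwards, because aggregates can also carry sugars.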